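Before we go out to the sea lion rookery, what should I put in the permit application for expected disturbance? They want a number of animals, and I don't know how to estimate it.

Give the number of animals that could react to you on each visit, multiplied by the number of visits. Use a realistic upper estimate, because exceeding your permitted number can stop the work.

1. Get the highest recent count for that site and season from agency surveys or the site manager, with pups listed separately.
2. Estimate the share within sight, sound or scent of your route, boat or drone. For a landing at a small rookery, assume all of them, since alarm spreads.
3. Multiply by your visits, including spare days and repeat approaches.
4. Add a stated margin, perhaps 20 to 30%, for variation in attendance.

For example, with your own figures substituted: "Up to 400 animals may be present, with half exposed on each of four visits. Including a 25% contingency, we request 1,000 instances of incidental disturbance."

Check whether the form wants individuals, total instances or both, and what counts as disturbance. US NOAA Fisheries authorisations commonly count moving away or flushing into the water, but not a brief head lift. List captures separately, include other species hauled out nearby, and describe how you will avoid a stampede.

If there are no counts, ask the permit officer for a comparable site or approved application. In the field, tally reactions on every visit for your report.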